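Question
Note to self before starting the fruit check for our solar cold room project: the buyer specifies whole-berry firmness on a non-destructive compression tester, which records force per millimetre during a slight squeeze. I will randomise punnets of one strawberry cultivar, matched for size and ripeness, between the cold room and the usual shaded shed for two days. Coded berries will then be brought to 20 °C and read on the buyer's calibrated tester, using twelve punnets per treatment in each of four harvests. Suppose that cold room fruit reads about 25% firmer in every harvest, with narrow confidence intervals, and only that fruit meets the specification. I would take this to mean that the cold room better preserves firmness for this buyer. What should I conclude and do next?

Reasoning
Let's see whether anything other than better storage could produce that 25%. Cold strawberries tend to read firmer simply because they are cold, which would be an easy way to fool ourselves. But both groups are brought to 20 °C before testing, so that explanation goes. Smaller or less ripe berries could also read differently, but you have matched and randomised the punnets, and coding keeps the operator from favouring either group.

The more interesting question is what a slight squeeze measures. Force per millimetre reflects water pressure in the cells as well as the condition of their walls. Shed fruit might therefore read softer mainly because it has lost water, and the cold room might owe part of its advantage to humidity. Would that undermine your reading? It would if you claimed that cooling slowed cell wall breakdown, or that the flesh was firmer to bite. Your claim concerns whole-berry firmness for this buyer, measured on the buyer's own calibrated instrument. Keeping berries turgid is a legitimate way to deliver that, so a puncture test or a weight loss measurement would not change the decision.

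Could it be a lucky batch, or precision exaggerated by berries sharing a punnet? You have twelve randomised punnets per treatment, and the difference recurs in each of four harvests, which makes chance a poor explanation. I also wondered whether the word "preserves" needs a reading at picking. You would need one to say how much firmness was lost, but randomised groups start alike on average, so the final comparison is enough to say which storage leaves fruit firmer. And the gap matters commercially, since only the cold room fruit passes.

With those results, I would be confident in concluding that the cold room preserves this cultivar's firmness over two days better than the shed, and well enough to meet the specification. Run the check as designed and, if it comes out that way, send the buyer the results and start holding their fruit in the cold room.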